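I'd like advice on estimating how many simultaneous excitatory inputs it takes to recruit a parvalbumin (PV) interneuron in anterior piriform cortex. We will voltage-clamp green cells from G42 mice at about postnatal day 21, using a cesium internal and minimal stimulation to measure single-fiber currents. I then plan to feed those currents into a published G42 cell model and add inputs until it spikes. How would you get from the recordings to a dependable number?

The choice of cell model is the first thing to fix. A fast-spiking G42 model describes neocortex. In young anterior piriform cortex, labeled cells have about sevenfold higher input resistance, spikes nearly three times wider and strong adaptation. The borrowed model could badly misjudge how much input they need.

1. Make a potassium-based internal, since cesium distorts resistance and firing. In current clamp, record about five green piriform cells and five green neocortical cells from the same slices. Measure input resistance, spike width and maximum rate.

2. Let that comparison select the model. If both groups fit the published values, you can plan with them. If neither fits, check technique, age and the line before continuing. If only piriform differs, build the model from your own cells, including their resting potential, threshold and membrane time constant.

3. With a piriform-only difference, also stain for PV. Staining in the green cells would suggest a local variant of PV neuron. Its absence, with nearby cells stained, could mean another type, immaturity or a signal too weak to detect.

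4. Decide whose recruitment you are estimating. G42 probably picks out a small, distinct group here. Even if its firing matched expectations, you would need to compare density and firing with local PV-Cre cells. Those in layers 2/3 are fast-spiking, although differences in position, strain and fluorophore prevent attributing the contrast to the transgene alone.

5. Play the measured currents into a model of the same population. A first estimate is N = (threshold − resting potential) / single-input EPSP amplitude, which you can refine by simulating summation. Don't simply divide the borrowed model's answer by seven, because brief inputs also depend on capacitance.

For the general PV number you want, collect both the currents and the model parameters from PV-Cre cells, with their identity confirmed by staining.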